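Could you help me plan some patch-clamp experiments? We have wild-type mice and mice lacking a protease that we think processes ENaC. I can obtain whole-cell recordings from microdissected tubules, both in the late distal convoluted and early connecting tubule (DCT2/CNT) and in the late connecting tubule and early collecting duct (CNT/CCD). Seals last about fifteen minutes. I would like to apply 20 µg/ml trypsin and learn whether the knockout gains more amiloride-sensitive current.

Build the experiment around a reading at exactly +3 minutes, corrected with cells that never see trypsin. Expect the response to be greatest within about 3–5 minutes and to subside afterward, so holding out for a steady level will understate it. CNT/CCD current also drifts upward by itself, which exaggerates an uncorrected ratio.

1. **Confirm the timing.** It derives from one laboratory, without a direct test against plateau measurements. If your pilots peak at a different time, adopt that time for every group before the main series.
2. **Plan four control sets.** Each combination of genotype and region needs its own cells given a mock solution exchange on the identical schedule.
3. **Prepare the baths.** Anything without trypsin should contain 2 µg/ml soybean trypsin inhibitor to prevent premature activation.
4. **Keep amiloride cycling.** Take 4 µM off and put it back every two minutes, provided your perfusion clears it completely. Subtract the blocked current from the current just before each reapplication to get ΔI.
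5. **Follow the clock.** Measure baselines at −3 and −1 minutes. From zero, supply trypsin in both the amiloride and washout solutions. Read at +3, however weak the response looks, and continue through +7 to see its shape.
6. **Correct each cell.** Compute ΔI(+3)/ΔI(−1) and deduct the mean ratio of the corresponding control set. Compare genotypes using these values.
7. **Inspect the curves.** Graph trypsin and mock groups together. Cleavage should produce a prompt rise that stands apart from the gradual one.

Keep the two regions separate in your analysis and show picoamperes alongside ratios, as CNT/CCD baselines can be several times smaller and their ratios noisier. Wild-type cells may respond barely or not at all, particularly in DCT2/CNT, even when everything is working. Describe any difference as one in trypsin-activatable current, since these recordings cannot establish the proportion of incompletely cleaved channels.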